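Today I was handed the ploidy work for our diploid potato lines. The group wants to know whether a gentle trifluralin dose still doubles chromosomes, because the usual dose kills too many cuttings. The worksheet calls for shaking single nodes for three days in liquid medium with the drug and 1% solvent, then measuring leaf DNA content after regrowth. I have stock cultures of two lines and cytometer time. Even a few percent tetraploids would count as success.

A few percent is where I could fool myself. Nodes shaken in solvent-containing medium can give tetraploid and mixoploid shoots with no antimitotic present. The evidence is sparse and I have no rate for these potatoes, so I cannot assume zero or subtract a standard figure.

Each line therefore needs solvent-only flasks on the same shaker, for the same days, with the same transfers afterward. I will check the stocks for mixoploidy too.

How large should those groups be? A clean result in n shoots only caps the background near 3/n. Sixty gets me to 5%, and detecting a small drug effect will take considerably more. I will size both arms equally and allow for deaths.

That doubles my cytometer booking, since every surviving control node needs one shoot measured too. I will keep mixoploids and octoploids apart from tetraploids, then calculate treated minus control yield, per starting node and per survivor, with confidence intervals and Fisher's exact test. Only a clear excess lets me tell the group that the gentle dose works.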